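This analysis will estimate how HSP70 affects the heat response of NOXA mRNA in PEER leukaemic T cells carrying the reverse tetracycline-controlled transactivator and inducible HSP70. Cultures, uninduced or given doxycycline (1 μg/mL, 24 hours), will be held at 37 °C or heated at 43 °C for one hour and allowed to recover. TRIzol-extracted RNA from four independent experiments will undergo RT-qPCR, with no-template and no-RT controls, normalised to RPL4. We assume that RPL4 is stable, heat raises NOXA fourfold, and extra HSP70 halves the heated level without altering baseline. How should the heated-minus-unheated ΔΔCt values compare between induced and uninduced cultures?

An induced cell spends a day in doxycycline, accumulating HSP70 before the heat arrives. It also experiences the drug itself, which can slow mitochondrial translation and might alter stress signalling or regulators of NOXA such as miR-23a. To account for your result, though, doxycycline would have to halve heated NOXA while leaving baseline untouched. At 1 μg/mL for 24 hours, such a large, heat-specific effect is unlikely. Treating transactivator-only cells would check the attribution, but it does not change the expected calculation.

During the hour at 43 °C, the cell curtails much of its transcription, splicing and translation, then resumes them during recovery. NOXA levels will therefore depend on when you harvest, but TRIzol stops the process almost immediately. With matched recovery times and prompt lysis, small handling differences should be far below a twofold effect, and your stable RPL4 corrects for RNA input.

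Taking ΔCt as NOXA minus RPL4, with near-perfect amplification, heated-minus-unheated ΔΔCt should be about −2 in uninduced cultures and −1 in induced cultures, corresponding to fourfold and twofold rises. The induced value is thus one cycle less negative, a difference of +1, meaning that HSP70 halves the fold response to heat.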